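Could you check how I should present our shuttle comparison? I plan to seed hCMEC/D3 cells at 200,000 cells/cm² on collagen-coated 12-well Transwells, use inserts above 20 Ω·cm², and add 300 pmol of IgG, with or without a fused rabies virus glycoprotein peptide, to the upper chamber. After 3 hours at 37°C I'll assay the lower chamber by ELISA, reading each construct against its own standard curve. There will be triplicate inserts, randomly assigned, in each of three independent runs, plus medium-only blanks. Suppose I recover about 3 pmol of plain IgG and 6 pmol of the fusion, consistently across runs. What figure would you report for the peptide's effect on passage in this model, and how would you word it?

I would report about a twofold increase in passage, and give the absolute amounts alongside it. Of the 300 pmol applied, 3 pmol is 1% and 6 pmol is 2%, so the gain is one percentage point over three hours.

The thing I would think hardest about is the leakiness of the model. A resistance around 20 Ω·cm² is ordinary for hCMEC/D3 but far below that of brain vessels, so some IgG will pass between the cells. Could that create your difference? The inserts would have to be consistently leakier in the fusion group, and you have a common resistance threshold, random assignment and the same outcome in three runs. The peptide also adds only a few percent to the antibody's mass, which should barely alter diffusion. A shared leak adds to both values and, if anything, pulls the ratio towards one. It limits what you can say about the route, but the measured doubling stands.

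The measurement itself looks sound. Separate standard curves allow for any difference in how the ELISA detects the two proteins. With only 1 to 2% transferred, the upper chamber is hardly depleted, so both constructs have essentially the same driving gradient throughout.

For the statistics, average the triplicates within each run and calculate one ratio per run. Show those three pairs, and report the geometric mean ratio with a 95% confidence interval calculated on the log scale. Your n is three independent runs.

I would word it like this: "Fusion to the rabies virus glycoprotein peptide increased apical-to-basolateral passage of IgG across hCMEC/D3 monolayers approximately twofold, from about 1% to 2% of the applied dose (3 versus 6 pmol of 300 pmol) over 3 hours at 37°C, in three independent experiments with triplicate inserts."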